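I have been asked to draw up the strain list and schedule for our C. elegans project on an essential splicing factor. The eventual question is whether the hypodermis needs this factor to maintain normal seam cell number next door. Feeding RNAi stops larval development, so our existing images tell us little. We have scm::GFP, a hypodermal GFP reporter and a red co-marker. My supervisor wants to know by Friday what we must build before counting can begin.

The schedule hinges on whether I can deplete the hypodermis and spare the seam. My first instinct is to cross everything into a transport mutant, since RNAi is systemic and these tissues touch. But a hypodermal hairpin can silence strongly while leaving seam GFP visibly intact. I will start in our ordinary background and expect local knockdown.

First, I need dpy-7syn1, whose two altered GATA sites restrict expression to the hypodermis. Native dpy-7 is weakly active in dividing seam cells. Whether that causes knockdown is untested, but it would cloud our counts. For a seam comparison, I will use the first intron of srf-3 fused to minimal pes-10.

Second, each construct will run promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR.

Third, I will amplify a few hundred exonic base pairs free of BpiI and Esp3I sites. With one vector entry site per enzyme and non-palindromic overhangs, a single Golden Gate reaction inserts both orientations.

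Fourth, I will test each driver with a GFP hairpin against both reporters, picking carriers by red fluorescence.

Fifth, I will set each tissue's exposure on non-carrier siblings and hold it there. Lengthening it to find residual hypodermal signal could saturate the seam.

Sixth, I will classify every animal's signal as absent, reduced or unchanged. Complete loss may occur in only about half of carriers, so I should allow for plenty of worms.

Finally, I will target the splicing factor and compare seam counts with those of non-carriers, checking that the animals escape whole-body defects.

The reporter tests need their own slot. Seam sparing has only qualitative support, confinement of seam hairpins has only indirect support, and other labs see spread from neurons and pharynx. I will recheck for each new promoter, dose or stage. A sid-1 cross goes down as a contingency if the neighboring reporter dims. Restored signal would mean transport, and persistent silencing would suggest a leaky promoter.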